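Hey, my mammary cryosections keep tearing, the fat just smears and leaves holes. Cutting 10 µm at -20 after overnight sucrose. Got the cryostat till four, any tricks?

Go colder, because fat is still soft at -20. Set the chamber to about -30 and the specimen head to -35, or as low as it goes, and give the block 20 minutes to equilibrate.

1. While it cools, fit a fresh blade, clean the anti-roll plate and leave your brushes inside. Put waiting blocks on dry ice.
2. Increase the thickness to 20 µm, or 30 to 50 if these are for confocal. Thicker sections hold together much better.
3. Cut with one smooth, steady stroke and pick up immediately on a room-temperature charged slide.
4. If it still smears, or the machine won't get cold enough, hold foil-wrapped dry ice against the block face for 20 to 30 seconds and chill the blade too. Repeat every few sections. If the OCT starts shattering, let it warm a few degrees.
5. Air-dry the slides for 30 to 60 minutes, in the dark if they're fluorescent, so the sections stay on during washes.

Check an early slide under the microscope, since ragged fat may not matter if the ducts are intact. If nothing works by three, save the remaining blocks at -80 and try tape transfer next session. For future glands, blot off the sucrose and soak them in 1:1 OCT and 30% sucrose for a few hours before embedding.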